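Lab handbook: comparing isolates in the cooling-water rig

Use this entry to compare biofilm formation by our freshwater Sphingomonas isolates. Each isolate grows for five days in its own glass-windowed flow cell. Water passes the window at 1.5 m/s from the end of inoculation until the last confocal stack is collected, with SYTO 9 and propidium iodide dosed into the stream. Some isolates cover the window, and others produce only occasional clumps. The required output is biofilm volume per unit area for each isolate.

1. Confirm the logged velocity. Gentle flow can leave unattached cells that inflate a poor biofilm former's biomass, which calls for a flush before imaging. At 1.5 m/s, this rig clears such cells continuously.
2. Image directly, without an extra flush, because any clump on the window is already withstanding strong flow.
3. Use identical acquisition settings and randomly chosen fields, so that the isolates are compared fairly.
4. Report the measured volume as attached biomass, including sparse clumps. Give the propidium iodide-positive fraction too, since attached cells may be damaged.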